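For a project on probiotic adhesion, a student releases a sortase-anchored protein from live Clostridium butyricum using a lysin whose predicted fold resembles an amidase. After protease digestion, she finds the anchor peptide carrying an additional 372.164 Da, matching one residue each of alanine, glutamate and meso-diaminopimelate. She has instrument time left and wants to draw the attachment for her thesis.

**Does this mass show that L-Ala comes first?**
No. A tetrapeptide stripped of L-Ala weighs exactly as much as an untrimmed tripeptide.

**Why consider a stem starting at D-Glu?**
Fold does not establish cleavage specificity, and live cells supply additional hydrolases. With intact C. difficile and the presumed amidase CD27L, this composition most likely has alanine last. Other species need checking.

**What should she do?**
She should search for both forms and fragment the peptide. Losing Glu (129.043 Da) while retaining Ala, together with losing C-terminal Ala (89.048 Da), supports trimming. Losing 71.037 and 200.080 Da supports alanine first.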